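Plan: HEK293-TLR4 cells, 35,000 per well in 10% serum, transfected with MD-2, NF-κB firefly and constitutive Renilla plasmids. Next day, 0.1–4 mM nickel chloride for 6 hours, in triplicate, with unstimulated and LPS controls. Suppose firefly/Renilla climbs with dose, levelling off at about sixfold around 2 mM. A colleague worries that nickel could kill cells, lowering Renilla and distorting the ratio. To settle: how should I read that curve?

Start with the nickel. Some binds albumin and amino acids, and at the highest doses some may precipitate with phosphate or carbonate, so the receptor sees less than you added. That affects the apparent potency but cannot create induction. The available nickel can engage histidines on human TLR4 and, with MD-2 present, activate NF-κB, so a rising firefly signal is expected.

Next come the reporters. Firefly accumulates in response to stimulation, while Renilla has been accumulating since transfection. Cells that rupture or detach take both enzymes with them, so their loss largely cancels in the ratio. To produce sixfold induction from the denominator alone, Renilla would have to fall by about 83% while firefly stayed unchanged. That is implausible in six hours with serum present, especially as firefly is not the more stable enzyme. Modest toxicity at 2 to 4 mM is possible and could shape the top of the curve.

Finally, nickel carried into the lysate could affect the enzymes unequally, but removing the medium, rinsing gently and diluting into assay reagent should leave too little to explain this response.

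I would read the curve as real, dose-dependent NF-κB activation, reaching about sixfold near 2 mM added nickel. Your raw readings can answer your colleague: firefly should rise while Renilla stays roughly steady. If Renilla falls markedly at the top doses, avoid calling that plateau receptor saturation. To attribute the response formally to TLR4/MD-2, add cells lacking the receptor.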